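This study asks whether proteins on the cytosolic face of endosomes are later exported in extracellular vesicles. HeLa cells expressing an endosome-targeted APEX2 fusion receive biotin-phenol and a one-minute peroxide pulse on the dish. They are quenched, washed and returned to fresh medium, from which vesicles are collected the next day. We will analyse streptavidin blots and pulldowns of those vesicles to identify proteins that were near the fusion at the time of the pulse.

The signal arises when proteins acquire biotin inside cells and carry it out during later secretion. Labelling on the dish can fail when the targets are vesicles already dispersed in medium, which should be concentrated and pelleted first. Here the collected vesicles are released after the pulse, so no reaction needs to occur in the medium. We will therefore label on the dish as usual, confirm biotinylation in cell lysate, and isolate vesicles afterwards. Proteins enriched over vesicles from matched cultures given no peroxide will be reported as candidates for export.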